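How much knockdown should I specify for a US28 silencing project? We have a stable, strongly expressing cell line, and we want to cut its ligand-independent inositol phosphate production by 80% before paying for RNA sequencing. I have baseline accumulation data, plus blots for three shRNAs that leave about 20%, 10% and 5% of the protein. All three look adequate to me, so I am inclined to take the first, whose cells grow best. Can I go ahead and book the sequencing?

Hold off, because probably none of the three meets your goal. US28 acts as though most of its protein is surplus, even without ligand. Expect a 90% knockdown to leave about half the signal, likely because a little receptor nearly saturates the pathway.

For planning, use S = R(1 + K)/(R + K). Here S is the fraction of signal left, R is the fraction of protein left, and K is the relative expression giving half the plateau signal. With a provisional K of 0.1, your shRNAs would leave roughly 75%, 55% and 35% of the activity. Rearranging gives R = SK/(1 + K − S), so reaching S = 0.2 calls for about 98% knockdown.

That K has thin support, and the equation may understate activity at very low expression, so calibrate before you spend the money.

1. Generate a wide range of expression. If you have a Tet-off version, use zero and 1–1000 pg/ml doxycycline, with extra doses where protein drops steeply, possibly at 10–100 pg/ml.
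2. Measure protein and inositol phosphates in parallel cultures. Use several exposures and serially diluted lysate to quantify weak bands and find your detection limit. Remember that this measures total rather than surface receptor.
3. Divide inositol phosphate counts by total incorporated label.
4. Take background from receptor-negative cells, since fully repressed cells can leak enough receptor to signal.
5. Calculate S = (treated − background)/(untreated − background), and plot it against R.
6. Fit K, inspect the low end of the curve, and read off the knockdown that gives S = 0.2.
7. Confirm that a null or coupling-defective control removes the residual activity, and run a lithium chloride time course to check for substrate depletion at high expression.

Include a knockout in the sequencing if you need a condition with no activity. Otherwise, genes that stay unchanged could look independent of US28 while the remaining receptor is still driving them.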